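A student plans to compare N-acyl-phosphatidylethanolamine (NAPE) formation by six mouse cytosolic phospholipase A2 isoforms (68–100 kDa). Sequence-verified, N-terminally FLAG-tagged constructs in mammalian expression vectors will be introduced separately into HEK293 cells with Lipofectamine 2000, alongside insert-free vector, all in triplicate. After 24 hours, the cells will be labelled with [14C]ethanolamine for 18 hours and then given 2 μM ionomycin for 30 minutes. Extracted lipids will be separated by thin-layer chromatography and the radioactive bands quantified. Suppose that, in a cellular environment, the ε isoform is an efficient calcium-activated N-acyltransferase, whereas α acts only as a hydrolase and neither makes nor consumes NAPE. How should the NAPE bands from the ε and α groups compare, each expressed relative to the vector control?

The label enters as ethanolamine and passes through phosphoethanolamine and CDP-ethanolamine into phosphatidylethanolamine (PE). Some stays in the medium or in soluble intermediates, and little is methylated to phosphatidylcholine in HEK293 cells, so 18 hours should provide a well-labelled PE pool. When ionomycin raises calcium, ε transfers an acyl chain onto the amino group of PE, and the labelled carbons are retained in NAPE.

One possible diversion is hydrolysis of labelled PE by activated α, which could reduce background NAPE by removing its precursor. This would require loss of a substantial share of an abundant membrane lipid. Since α prefers arachidonoyl species and lyso-PE can be reacylated, a 30-minute stimulus is more likely to strengthen the lyso-PE band slightly than to limit NAPE formation.

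The NAPE made by ε can also move on. Endogenous NAPE-phospholipase D converts it to N-acylethanolamine, which runs separately, while deacylation or further hydrolysis gives products that can be lost to the aqueous phase. The band therefore measures net accumulation. To erase the difference, however, endogenous breakdown would have to clear NAPE almost as soon as an efficient, overexpressed enzyme made it. Some trimming of the signal is much more likely.

The remaining NAPE extracts into the organic phase and, with its amino group acylated, runs ahead of PE in standard silica systems. Recovery should be similar across groups. The vector band will be faint, making the exact fold change sensitive to background subtraction without obscuring a large increase.

The ε group should therefore show a much stronger NAPE band than the vector control, roughly several-fold or more, while the α group should remain at about the control level, with a ratio near one. Expressing NAPE as a fraction of total lipid radioactivity before taking these ratios will allow for differences in labelling and loading.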